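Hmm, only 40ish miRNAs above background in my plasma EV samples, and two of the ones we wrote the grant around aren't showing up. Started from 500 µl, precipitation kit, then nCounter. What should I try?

I'd run targeted RT-qPCR for your two miRNAs on the leftover RNA before changing the prep. About 40 above background is unsurprising from 500 µl, because plasma EVs carry very little miRNA and nCounter has no amplification. Include a miRNA you did detect, a no-template control and a fivefold dilution of the RNA.

Low input is the likeliest cause, and Cqs in the low to mid 30s would fit. The assay takes only about 3 µl, so much of your eluate may never have gone in. Start from 2 to 4 ml of plasma if you can, elute in about 14 µl, and concentrate to around 5 µl. Pilot this on pooled spare plasma before using study samples.

Next is carryover of polymer, guanidine or phenol, which inhibits ligation. Weak ligation controls with normal hybridization positives point to this, as does a qPCR dilution that shifts by much less than the expected 2.3 cycles. An extra column cleanup or a 3 kDa spin filter wash usually helps. Add a spike-in such as cel-miR-254 after lysis to track recovery, and check the anticoagulant, since heparin inhibits both assays.

If qPCR is strong but the counts stay at background, suspect those particular probes or 3′ variants that ligate poorly, and stay with qPCR. Look at the raw counts too, since one high negative control can inflate your cutoff. The negative mean plus two standard deviations is a reasonable threshold.

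If qPCR finds nothing, test whole plasma and the leftover supernatant, as your targets may circulate mostly outside EVs. Precipitation also brings down lipoproteins and protein-bound miRNA, so you'll want size exclusion and an RNase protection test with protease and detergent controls before calling them vesicular, though expect lower yields.

If plasma is limited, I'd make qPCR with preamplification or droplet digital PCR the main readout for the grant, and use low-input small RNA sequencing for discovery.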